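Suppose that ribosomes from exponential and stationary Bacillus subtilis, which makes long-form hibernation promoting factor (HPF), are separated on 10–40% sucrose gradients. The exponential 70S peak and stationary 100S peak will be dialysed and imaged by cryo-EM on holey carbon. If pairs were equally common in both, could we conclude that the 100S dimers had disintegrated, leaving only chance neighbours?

Each sample is named for what it was before its final preparation steps. Molecules can keep changing throughout such steps, so the original form is undercounted and its products overcounted. In drug analysis, for example, a fragile metabolite can vanish during lengthy plasma extraction, probably by becoming another expected metabolite.

Here the original form is the single ribosome, and the product would be a dimer. Using the 70S sample as background would then lead us to dismiss real dimers on both grids.

In Lactococcus lactis, dialysed exponential-phase 70S material can contain abundant true dimers, probably because ribosomes bearing an HPF dimer acquire partners after fractionation. For B. subtilis this is a suspicion to test. Examine pairs in both datasets for a recurring 30S–30S contact, allowing for several conformations. Run the dialysed 70S sample through a second gradient, where a new 100S peak would establish that dimers exist before freezing. Take the background level from a strain without HPF.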